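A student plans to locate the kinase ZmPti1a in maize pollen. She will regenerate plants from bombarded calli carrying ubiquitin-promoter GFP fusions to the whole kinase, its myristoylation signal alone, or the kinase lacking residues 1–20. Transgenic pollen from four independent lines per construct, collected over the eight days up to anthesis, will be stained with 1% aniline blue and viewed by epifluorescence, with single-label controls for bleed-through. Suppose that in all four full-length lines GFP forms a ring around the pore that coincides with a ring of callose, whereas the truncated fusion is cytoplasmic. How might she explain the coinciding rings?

I picture the kinase emerging from a ribosome in the developing grain. Its N-terminal glycine is myristoylated, nearby cysteines probably gain palmitate, and it settles on the inner face of the plasma membrane. There it can diffuse until something holds it. Without residues 1–20 it has no anchor and stays in the cytoplasm. Callose lies outside the membrane, so the kinase cannot simply be binding to it.

The grain lives with extra kinase for days, so I wonder whether it responds by building an abnormal callose ring. To mislead her, the fusion would have to create that structure in all four lines, despite their likely differences in expression. But the pore is already a specialized wall region where callose is expected, so recruitment to an existing site is much likelier. Her stained truncated and signal-only lines, along with any GFP-negative sibling grains, will show whether the ring forms anyway.

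Next the grain leaves the anther and sits in stain for some minutes, where it may swell or be injured. Could that produce wound callose, or could the thick pore rim simply glow in both channels? Injury should give irregular patches or burst grains rather than a consistent ring. The truncated lines have the same wall and handling but no green ring, and her single-label controls cover bleed-through.

I would explain the rings as the kinase being anchored by its N-terminus and concentrated in a plasma membrane domain beneath the callose at the pore, perhaps by a partner associated with callose synthesis or wall sensing. The signal-only fusion refines this: an even membrane outline would mean that the rest of the kinase selects the pore, while a ring would mean that the N-terminus suffices. A signalling role in callose deposition or preparation for germination is a reasonable hypothesis, although the overlap alone does not establish it.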